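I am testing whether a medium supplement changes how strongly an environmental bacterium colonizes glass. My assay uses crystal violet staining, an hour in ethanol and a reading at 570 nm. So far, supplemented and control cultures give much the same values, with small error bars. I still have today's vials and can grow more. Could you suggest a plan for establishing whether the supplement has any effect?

Most people would add replicates first, but that would only make a possibly biased answer more precise. If your supplement changes the film's density or composition, ethanol may release a smaller share of its dye and conceal an increase. You need to measure what remains. Start today's vials at step 4, and follow the whole plan next time.

1. Include uninoculated vials with and without supplement as blanks.
2. Wash three times with water, stain for two minutes with 0.05% crystal violet, and wash three more times.
3. Shake gently in ethanol for one hour and read at 570 nm. Try 5 mL per 30 mL vial, making sure it reaches the entire ring.
4. Drain the vials and compare their color against a white background.
5. Give every vial an equal volume of 10% (v/v) acetic acid, matching the ethanol volume and including controls and colorless vials. Wait one hour, then read at 570 nm against the acid. This is the essential step.
6. If stain is still visible, repeat the acid treatment across all groups until readings are near the blank.
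7. Prepare standards in both solvents. For each fraction, multiply blank-corrected absorbance by dilution factor and volume, then divide by that solvent's standard-curve slope to get dye mass.
8. Report the group comparison for each fraction and for their sum. Estimate recovery as ethanol mass divided by total mass.

Judge the effect from the totals, since a large ratio in leftover dye can accompany a modest overall change. Claim unchanged staining only if the confidence interval for the difference rules out effects you care about. Confirm any claim about cell numbers independently, because matrix also takes up stain.

Your original answer may survive. If recovery is almost complete or equal between groups, ethanol alone will do. I cannot vouch for longer ethanol soaks or acid alone, so check either shortcut against the full procedure.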